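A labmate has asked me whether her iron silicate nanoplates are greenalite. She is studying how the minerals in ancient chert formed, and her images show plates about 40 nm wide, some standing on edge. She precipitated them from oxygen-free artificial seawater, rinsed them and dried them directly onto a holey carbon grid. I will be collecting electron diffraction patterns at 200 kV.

Low-dose diffraction is the standard approach, and it falls short when quartz encloses the grains, adding its own reflections and double diffraction. In that case I would first let the beam amorphize the quartz, which succumbs before greenalite. These plates rest on carbon, however, with no crystalline host in the path. Extra irradiation would only risk harming them.

I will therefore keep the dose low and index several edge-on plates directly, looking for the 7.2 Å basal repeat together with the superlattice of around 23 Å.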